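An imager would naturally assume that a calcium indicator only watches neurons. In mouse dentate gyrus, however, strong expression of slow indicators raises excitability, possibly through calcium buffering, and can provoke seizures that escape early and late inspections.

Likewise, pipettes used to count synaptic connections in rat brain slices can miss many, despite stable recordings. Escaping ATP and GTP possibly suppress transmission. Each instrument can disturb its subject while passing routine checks.

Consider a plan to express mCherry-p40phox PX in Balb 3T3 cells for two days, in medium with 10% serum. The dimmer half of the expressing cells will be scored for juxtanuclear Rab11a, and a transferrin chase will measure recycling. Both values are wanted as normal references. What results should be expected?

These references come from cells whose reporter engages a working component, and engagement can change function. The PX domain corresponds to the indicator or pipette, and the chase to the reassuring check. Because PX sequesters the PI3P needed to supply the Rab11a compartment, the juxtanuclear value will read low.

Expressed PI3P probes can eliminate this compartment as Vps34 inhibitors do, yet the chase will look normal, and dimmer cells are not reliably spared. Take the reference from probe-free cells, where about half of Rab11a is juxtanuclear. Include tag-only and non-binding R57Q controls, collect confocal stacks, and plot the juxtanuclear fraction against probe intensity to learn whether any expression level matches them.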